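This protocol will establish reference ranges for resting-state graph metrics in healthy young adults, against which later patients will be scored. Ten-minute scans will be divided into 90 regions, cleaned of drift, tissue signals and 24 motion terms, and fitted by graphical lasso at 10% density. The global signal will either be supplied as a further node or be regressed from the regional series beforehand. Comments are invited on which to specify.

The first alternative asks one penalized calculation both to select connections and to correct for a common disturbance. Those aims can conflict, because pressure to keep few, small coefficients also bears on the coefficients doing the correcting. A preliminary ordinary regression faces no such pressure.

Whether this explains the global node's behaviour is unsettled, but the risk to your reference ranges is clear. They would partly describe how much healthy volunteers move, and a restless patient could be scored as abnormal for that alone.

Specify the second alternative. The further node leaves the association between motion and graph metrics unchanged, whereas prior regression reduces it. Graphical lasso by itself shows that association at about 5–25% density, and largely loses it only in denser networks. Evidence beyond young adults is lacking, so patients will need their own check.

1. Fit x = a + b·g + e for each region, with g the global signal, and estimate networks from e.
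2. Keep parallel ranges without this regression, which can distort group differences.
3. Correlate each metric with mean framewise displacement at matched densities of roughly 2–50%, comparing versions by a paired bootstrap over people.
4. Adjust the ranges for mean displacement and mean connectivity, and repeat the motion check in patients before scoring them.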